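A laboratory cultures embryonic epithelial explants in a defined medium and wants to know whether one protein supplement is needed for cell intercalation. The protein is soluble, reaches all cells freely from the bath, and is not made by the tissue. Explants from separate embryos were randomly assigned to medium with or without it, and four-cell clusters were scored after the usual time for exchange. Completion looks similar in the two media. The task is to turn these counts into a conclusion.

Start with how a cluster produces its score. An old junction competes with a prospective new one, and the outcome can depend on their relative adhesion. In a simple picture, the deciding quantity is D = A(new) − A(old). Subtracting the same amount from both terms leaves D unchanged, whereas subtracting it from only one shifts D. For an adhesion protein that each cell makes and holds on its own surface, normal behavior after uniform loss therefore calls for mosaics scored by position.

Here the protein comes from the bath and reaches every cell freely. No cell has its own supply to lose, and deleting the unexpressed gene in a clone would create no difference between neighbors. Comparing the two media is the right test, and the ordinary analysis follows.

1. Each cluster ends with its old junction, a four-way vertex, a completed exchange or an abnormal arrangement. Score these blind to medium, and count everything except completion as defective.
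2. Clusters in an explant share their history, so the explant is the independent unit. For each, calculate f = defective clusters / clusters scored.
3. Average f within each medium. The estimated effect of omission is d = mean without supplement − mean with supplement.
4. Because the groups are independent, the variances of their means add. Thus SE = √(s₁²/n₁ + s₂²/n₂), where s is the standard deviation of f and n is the number of explants in each group.
5. Form the 95% interval as d ± t × SE, taking t with Welch's degrees of freedom.
6. Compare its upper limit with the smallest rise in failure that would matter biologically. If the interval spans both zero and that rise, more explants are needed.

If the upper limit falls below that threshold, conclude that the supplement is not needed to complete intercalation under these culture conditions.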